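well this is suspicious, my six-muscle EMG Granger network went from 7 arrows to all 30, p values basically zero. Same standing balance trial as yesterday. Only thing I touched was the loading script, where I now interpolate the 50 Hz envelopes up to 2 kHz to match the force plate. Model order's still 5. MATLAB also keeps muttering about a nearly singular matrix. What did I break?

It's the interpolation. At 50 Hz, five lags covered 100 ms, a sensible window for postural coordination. At 2 kHz they cover 2.5 ms, an eighth of the gap between real samples. Neighbouring points are now almost exact combinations of one another, hence the nearly singular matrix. The test also thinks it has 40 times as many observations, and the residuals are tiny and far from white, so those p values are meaningless.

Go back to the original 50 Hz envelopes at order 5, and you should get yesterday's seven arrows. If you don't, compare the loaded arrays with yesterday's and look for a duplicated or shifted channel. Don't raise the order to 200 to recover the time window, because that adds no information and worsens the conditioning.

If you only need the force plate for marking events, keep both native rates and match by timestamp. If you want it in the model, bring it down to 50 Hz with resample(x,1,40), which applies an anti-aliasing filter and compensates for its delay. Standing sway is mostly below a few hertz, so you lose very little. Compute centre of pressure first, subtract its mean before resampling, and trim about half a second from both ends of all signals to remove edge effects. Adding it may legitimately remove some arrows, since sway drives several muscles at once.

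Before trusting the final network, check the order by BIC over roughly 1 to 15 lags, confirm that the model is stable and the residuals are roughly white, and control the false discovery rate across the 30 tests. If the warning persists at 50 Hz, look at the envelope's low-pass cutoff, since smoothing to a few hertz causes a milder version of the same problem. Remaking the envelopes from raw EMG with a cutoff near 20 Hz should help. And specify the lag window in milliseconds in your script, with an assert on the sampling rate, so the next loader change fails loudly.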